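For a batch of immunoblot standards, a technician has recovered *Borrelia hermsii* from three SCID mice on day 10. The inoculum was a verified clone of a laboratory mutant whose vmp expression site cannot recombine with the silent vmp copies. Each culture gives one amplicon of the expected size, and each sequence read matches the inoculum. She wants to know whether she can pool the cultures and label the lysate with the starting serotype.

Most people would accept the matching reads, pool the cultures and confirm the protein. Here that is right, as we can see by working out where the cells in each tube came from.

First, every cell descends from the inoculated clone, so the population begins with one gene in its expression site.

Second, a descendant acquires a different gene there when a silent vmp copy replaces the resident one by gene conversion. If this happens at rate r per cell per generation, then after g generations of equal growth the variant fraction is roughly r × g, provided that it remains small.

Third, antibodies play no part in generating those variants. They only clear cells that they recognize. That is why a clone capable of switching usually gives mixed cultures by day 10 even in SCID mice. For such a clone, the simple product can understate the mixture, and a best sequence match can conceal it. One would then harvest earlier and examine every culture for minority variants.

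Fourth, apply this reasoning to the strain in hand. Its expression site cannot recombine with the silent copies, so r for gene conversion is effectively zero. Additional generations in the mouse or the culture tube therefore supply no converted cells. Unequal growth and PCR bias cannot enrich variants that never arose.

Finally, interpret the measurements. With that source of mixtures absent, typing serves as an ordinary identity check. The amplicons have the expected size and the reads match the inoculum, so all three cultures pass.

The technician should pool them, prepare the lysate, confirm the expected Vmp by the usual immunoblot, and label the batch with the strain and starting serotype. The day-10 harvest is suitable, and she has no reason to repeat it earlier or to sequence dozens of amplicon clones.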